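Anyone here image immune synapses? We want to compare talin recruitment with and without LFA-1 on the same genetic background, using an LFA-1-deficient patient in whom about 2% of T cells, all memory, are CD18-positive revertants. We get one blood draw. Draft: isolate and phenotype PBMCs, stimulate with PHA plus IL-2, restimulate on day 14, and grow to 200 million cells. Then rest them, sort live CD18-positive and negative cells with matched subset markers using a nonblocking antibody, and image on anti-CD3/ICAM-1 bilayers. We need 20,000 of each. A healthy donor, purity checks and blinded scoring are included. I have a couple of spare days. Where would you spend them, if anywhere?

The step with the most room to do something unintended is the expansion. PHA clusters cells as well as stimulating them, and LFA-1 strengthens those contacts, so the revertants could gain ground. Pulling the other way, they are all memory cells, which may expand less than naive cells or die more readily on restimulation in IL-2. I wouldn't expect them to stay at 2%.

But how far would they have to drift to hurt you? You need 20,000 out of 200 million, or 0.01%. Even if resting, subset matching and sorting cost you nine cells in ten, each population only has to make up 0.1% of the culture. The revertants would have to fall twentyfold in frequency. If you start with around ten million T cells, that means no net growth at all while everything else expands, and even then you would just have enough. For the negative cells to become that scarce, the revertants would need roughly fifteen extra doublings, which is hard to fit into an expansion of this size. The negative cells look safe, then, but the revertants have to at least hold their numbers for weeks. Do we know that they can? They might be a few clones that have already divided extensively in the patient, and if they stall, any death puts you below your target with no second draw. No calculation will tell us how they behave. The experimental evidence is thin, but it shows that revertant memory cells in this deficiency can fail to divide with PHA or CD3/CD28 and become undetectable while the deficient cells grow normally. Giving them their own flask would not be expected to restore division.

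Meanwhile, those ten million starting T cells already contain about 200,000 revertants. The same pessimistic recovery of one in ten gives you 20,000 without any culture, and one in four gives 50,000.

I would spend the two days sorting and imaging uncultured cells. Start with at least ten million T cells, collect CD18-positive and negative cells from the same memory subset, and rest them overnight. Consider a line later only if a small division-dye test shows the CD18-positive cells multiplying.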